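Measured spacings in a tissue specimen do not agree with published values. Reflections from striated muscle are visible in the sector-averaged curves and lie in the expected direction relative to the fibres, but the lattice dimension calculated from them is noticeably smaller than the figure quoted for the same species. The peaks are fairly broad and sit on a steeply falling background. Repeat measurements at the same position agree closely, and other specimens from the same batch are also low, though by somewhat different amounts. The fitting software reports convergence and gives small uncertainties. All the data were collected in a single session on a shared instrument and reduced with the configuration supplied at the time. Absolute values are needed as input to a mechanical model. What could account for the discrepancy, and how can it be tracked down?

The likeliest cause is real shrinkage during preparation, especially if the tissue was fixed, dehydrated or embedded. Losses of 10 to 30% are plausible after embedding and vary between specimens, as yours do. Stretch also narrows the lattice, while published values often come from swollen, skinned fibres.

First rule out a common offset, which needs no new measurements. Check that you are comparing the same quantity: d10 is 2π/q10, and is 13% smaller than the hexagonal lattice constant. Then reduce that session's calibrant with the supplied configuration. Silver behenate should give 1.076 nm⁻¹. A wrong distance or wavelength would scale every specimen equally, so it cannot explain the spread.

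Next, refit with a power-law background and several fitting windows, checking that the 1,1 and 1,0 positions have a ratio of √3. An unmodelled falling background pulls peaks to lower q, making spacings too large, although oversubtraction can do the reverse. Small fit uncertainties and close repeats exclude none of these biases.

If the discrepancy survives, measure fresh muscle in physiological buffer at a known sarcomere length, then again after each preparation step. Use the fresh values in the model. Failing that, published values at matching sarcomere length, with a sensitivity analysis, are safer than a blanket shrinkage correction.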